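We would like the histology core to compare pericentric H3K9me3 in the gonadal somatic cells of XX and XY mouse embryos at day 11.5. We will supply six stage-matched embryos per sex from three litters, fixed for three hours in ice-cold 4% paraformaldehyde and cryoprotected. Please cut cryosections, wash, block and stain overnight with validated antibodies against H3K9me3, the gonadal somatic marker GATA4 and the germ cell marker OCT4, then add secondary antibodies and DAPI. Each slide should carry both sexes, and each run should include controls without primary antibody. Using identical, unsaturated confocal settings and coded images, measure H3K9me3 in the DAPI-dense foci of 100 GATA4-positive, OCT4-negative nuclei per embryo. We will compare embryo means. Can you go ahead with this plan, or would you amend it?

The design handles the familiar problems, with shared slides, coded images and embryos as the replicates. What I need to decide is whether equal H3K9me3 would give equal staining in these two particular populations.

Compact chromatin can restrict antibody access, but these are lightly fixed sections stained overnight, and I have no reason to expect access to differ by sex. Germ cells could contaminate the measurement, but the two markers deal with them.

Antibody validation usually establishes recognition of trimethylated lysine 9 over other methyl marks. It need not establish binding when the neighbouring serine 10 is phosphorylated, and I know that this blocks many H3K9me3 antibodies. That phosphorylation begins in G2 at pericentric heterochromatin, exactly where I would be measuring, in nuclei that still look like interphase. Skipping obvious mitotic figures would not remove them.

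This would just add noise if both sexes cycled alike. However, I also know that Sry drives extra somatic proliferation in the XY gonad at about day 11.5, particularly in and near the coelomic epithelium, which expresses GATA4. How far could that move an embryo mean? Strong pericentric phosphorylation is confined to late G2 and mitosis, a small part of the cycle, and only the difference between the sexes in that fraction matters. Suppose, for illustration, that it were 10% of XX nuclei and 15% of XY nuclei, and that each lost half its signal. The means would be 95% and 92.5% of the unmasked value. A gap of under 3% is probably well inside the variation between embryos, and it assumes a sensitivity that this antibody may not have. Because you average 100 nuclei from the general GATA4-positive population, a few dim ones carry little weight.

The inactive X is similarly minor. It is at most one body among many chromocentres, and in mouse it is usually less conspicuous by DAPI.

What remains is a comparison of ordinary somatic nuclei, fixed alike and stained side by side. Germ cells are reprogramming their chromatin at this age and might stain differently, but the OCT4-negative criterion keeps them out of every measurement.

I will go ahead with the plan as written. Send the twelve embryos, and we will section, stain and image them as specified, then compare the embryo means.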